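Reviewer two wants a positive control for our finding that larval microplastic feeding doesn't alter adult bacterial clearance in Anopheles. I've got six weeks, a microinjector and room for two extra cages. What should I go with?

I'd inject larvae with live E. coli, which matches your exposure stage and should at least halve adult loads in An. gambiae. Heat-killed cells are unlikely to work, probably because the stimulus must persist through metamorphosis.

1. Start rearing now. Inject early fourth instars in the mesothorax with 69 nL, using one cage for E. coli (OD600 of 5, about 34,000 CFU, checked by plating) and one for sterile LB.
2. Run your original challenge, ideally five days after emergence. Exclude carryover by plating on an antibiotic that only the challenge strain resists. If you can't, give larvae 1 µm carboxylate-modified microspheres instead (0.2% solids in PBS, with PBS controls), which also persist and improve clearance.
3. Aim for 20 females per group in each of three successive batches.

Colonies may differ, so check the first batch early. If it fails, inject young females with dsRel2 or dsGFP (69 nL at 3 µg/µL), confirm knockdown by qPCR after three to four days and look for impaired clearance. Without dsRNA, give adults heat-killed bacteria or saline a day before challenge and look for improvement. Larval food restriction is too unpredictable.

Also report the confidence interval for the microplastic effect, showing how large a change you can exclude.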